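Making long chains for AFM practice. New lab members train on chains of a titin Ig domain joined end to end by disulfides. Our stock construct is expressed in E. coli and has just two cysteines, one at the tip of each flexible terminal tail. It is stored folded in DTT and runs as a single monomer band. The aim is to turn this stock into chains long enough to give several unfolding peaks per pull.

1. Desalt and concentrate the protein, because DTT opposes oxidation and high concentration favors chains.
2. Add about one equivalent of hydrogen peroxide per protein and leave it overnight. Copper catalysis is useful when cysteines are buried in a fold, where peroxide alone does little. These cysteines sit on exposed tails, so ordinary oxidation is sufficient.
3. Run a nonreducing gel, since a ladder confirms linkage.
4. Collect the longer chains by size exclusion, which also removes leftover oxidant. Keep TCEP away, because it would cut these accessible links.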